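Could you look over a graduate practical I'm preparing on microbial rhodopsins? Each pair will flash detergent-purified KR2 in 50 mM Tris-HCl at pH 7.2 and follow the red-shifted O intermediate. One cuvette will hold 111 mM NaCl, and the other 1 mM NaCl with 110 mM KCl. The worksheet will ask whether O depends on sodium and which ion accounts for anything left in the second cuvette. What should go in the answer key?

Your two cuvettes are fine for showing that the large signal depends on sodium. The leftover needs a third, because in your low-sodium conditions KR2 shows a small O signal with 110 mM KCl and hardly any without it.

Make the third with 1 mM NaCl in the same Tris buffer and no potassium, matching protein concentration and flash energy. Have students subtract its trace from the KCl trace to find what the added salt contributes. Different labs have had different outcomes, so run all three yourself with the class batch first.

Someone will ask why KCl should matter. The likely answer is that potassium is a weak substrate for KR2, though the extra salt might instead strengthen a faint sodium-dependent signal. You need the third cuvette whichever is right.

Also explain that O amplitude does not measure transport, so losing O does not demonstrate a switch to protons. In the key, give full marks for reporting the KCl-dependent part and proposing a transport measurement to identify the ion.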